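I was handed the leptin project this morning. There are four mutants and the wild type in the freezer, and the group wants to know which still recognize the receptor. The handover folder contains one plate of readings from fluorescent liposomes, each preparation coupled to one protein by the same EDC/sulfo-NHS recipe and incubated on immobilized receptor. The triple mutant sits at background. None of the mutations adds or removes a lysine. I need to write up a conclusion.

Writing "inactive" now could condemn a working protein. Matching lysines do not guarantee matching conjugates, since other substitutions probably affect coupling yield and orientation. I don't know how often that happens, so I need to test it here. I will give all five proteins the same Avi-tag away from the binding face, biotinylate with BirA, remove free biotin, and load portions of one streptavidin-liposome batch. After titrating, I will compare equal molar loadings no higher than the signal peak. For today, I can write only that this conjugate did not bind detectably.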